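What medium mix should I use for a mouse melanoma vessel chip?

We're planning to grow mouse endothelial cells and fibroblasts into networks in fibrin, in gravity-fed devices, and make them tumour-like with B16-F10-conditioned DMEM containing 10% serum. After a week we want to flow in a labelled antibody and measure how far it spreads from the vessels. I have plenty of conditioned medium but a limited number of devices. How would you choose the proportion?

Most people would start with 50:50, or save devices by picking the dose that gives the most αvβ3 in a plate. Either can leave you with vessels that your antibody can't enter.

In human umbilical vein endothelial and lung fibroblast networks, HCT116 medium at half or more produces extreme shapes and undependable perfusion. At two-thirds, the culture often comes away from the chamber walls too. These are visual assessments, so I can't quote you odds. Meanwhile αvβ3 in plates just keeps increasing with dose. One-third gives perfusable vessels about 50% wider than untreated ones. Whether mouse cells and B16-F10 share that boundary is an open question, so spend your first devices on finding out.

1. Make one batch of conditioned medium. For reference, the HCT116 recipe is about one million cells seeded in 20 mL of DMEM with 10% serum, left for five days, and used with gels made from 7.5 mg/mL fibrinogen.

2. Assign a few chips each to zero, one-third and one-half. Add a group with one-half cell-free DMEM and serum, to show what the carrier medium does by itself.

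3. Feed complete EGM-2 for 24 hours, then drop VEGF and FGF. Keep both factors in a few parallel chips, because continued supplementation gives perfusable networks in other systems, and withdrawal hasn't been shown to improve flow.

4. Start the mixtures at 48 hours, with the remaining supplements at their usual final concentrations.

5. On day seven, perfuse fluorescent dextran, record which networks fill, and measure diameters.

Read the untreated chips first. If they perfuse badly, try continued VEGF and FGF before anything else. If they are fine but one-third fails, reduce the fraction. If they are fine but the cell-free group fails, try conditioning in endothelial medium. Then run your antibody at the proportion that changes vessel shape while still filling reliably, even if a stronger mix stains brighter.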